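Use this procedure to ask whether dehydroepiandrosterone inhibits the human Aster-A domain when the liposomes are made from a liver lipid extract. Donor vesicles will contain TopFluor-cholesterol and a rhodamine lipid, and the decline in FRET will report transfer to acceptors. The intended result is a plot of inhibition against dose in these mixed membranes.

Most people would preincubate protein with steroid and fit the opening slope. In DOPC liposomes, doing so with excess steroid produces a temporary stall that inflates apparent inhibition, which is a reason to check extract membranes.

1. At two or three doses, compare premixing against two minutes of steroid with liposomes followed by protein. In DOPC, the second order nearly removes the stall, and both give partial inhibition.
2. Include solvent-matched vehicle and protein-free samples to define full activity and drift.
3. Read every ten seconds for at least ten minutes, extending stalled or accelerating runs. Normalize to the signal before protein and view the entire curve, since early points conceal recovery.
4. For prompt curves, calculate 1 − v(steroid)/v(vehicle) from drift-subtracted initial slopes. For delayed ones, report lag and steepest slope separately.
5. Should both orders lag, examine the vehicle trace, mixing and solubility, then try a longer liposome incubation.

Accept premixing if neither order lags. Otherwise, build the plot from lag-free runs with protein added last.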